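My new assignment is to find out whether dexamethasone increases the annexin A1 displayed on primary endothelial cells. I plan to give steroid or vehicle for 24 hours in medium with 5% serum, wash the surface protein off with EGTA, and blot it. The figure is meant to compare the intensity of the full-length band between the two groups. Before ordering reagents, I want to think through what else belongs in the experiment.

A stronger full-length band could mean more display or less cutting, so I first need to see the eluate beside fresh lysate, using a C-terminal antibody.

If there is a shorter band, I must not screen inhibitors only singly. Annexin A2 on serum-grown HUV-EC-C cells is clipped to nearly the same size by two activities, one sensitive to chymostatin and another that seems to be plasmin. Blocking either leaves fragments. After EGTA stripping, blocking both in 2% serum preserves almost all the surface protein at 36 kDa. I have a different annexin, different cells, more serum and no initial strip, so that pair is only a candidate for me.

I would compare no inhibitor, 30 µM chymostatin, 0.66 µM α2-antiplasmin and both for 24 hours, with and without steroid, watching for shifted or sharpened bands. I would blot the medium too, since the pair raises annexin A2 release and one soluble fragment, and altered release could distort my steroid effect.

I will start with the lysate comparison and, if it shows clipping, adopt the simplest treatment that clears the eluate without confounding release.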